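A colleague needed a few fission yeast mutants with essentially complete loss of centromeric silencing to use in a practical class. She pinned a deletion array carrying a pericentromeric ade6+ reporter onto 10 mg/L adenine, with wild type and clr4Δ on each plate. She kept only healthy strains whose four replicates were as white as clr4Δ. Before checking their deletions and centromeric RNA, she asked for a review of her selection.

Her selection is suitable, and she should proceed. Colour becomes a poor guide when a screen reaches into the pink colonies in search of partial silencing defects. That class contains relatively few known silencing genes, so such a screen is better shortlisted from strong and intermediate growth on medium without adenine.

She wants only severe defects, however, and has kept only white colonies. At that end of the range, colour and growth identify silencing mutants about equally well. She also needs just a few good strains, so overlooking mild ones costs her nothing. Rescreening the array for growth would add work with little prospect of improving her choice.

Her planned checks are the right ones. PCR will establish whether each strain really carries the listed deletion. RT-qPCR of native centromeric repeats, run beside wild type and clr4Δ, will show whether the white colour reflects a substantial loss of silencing. She can then give the class the verified strains whose transcript levels come closest to those of the strong control.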